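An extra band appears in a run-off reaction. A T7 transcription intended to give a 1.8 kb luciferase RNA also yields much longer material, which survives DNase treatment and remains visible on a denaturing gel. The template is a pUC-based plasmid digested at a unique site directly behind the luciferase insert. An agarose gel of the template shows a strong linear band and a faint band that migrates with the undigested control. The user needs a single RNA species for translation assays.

The likely cause is incomplete linearization. Uncut circles offer no end for the polymerase to run off, so even a small amount can produce conspicuous long RNA.

Digest the plasmid again with fresh enzyme in the recommended buffer, using less DNA or a longer incubation. Confirm beside an uncut control that only the linear form remains, and gel-purify that form if necessary. Repeat a small transcription, treat it with DNase and look for one 1.8 kb band under denaturing conditions.

A different remedy is needed when the intended transcript passes through a pUC-type replication origin. That sequence can terminate around half of T7 transcripts, producing a band shorter than the run-off. Further digestion cannot remove such a band, and the template must be redesigned to leave the origin untranscribed.

Here, the cut lies directly behind the insert, so polymerases on properly digested DNA leave before reaching the origin. The unwanted RNA is also longer than the target. Keep the construct, finish the digest and proceed to translation once the gel is clean.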